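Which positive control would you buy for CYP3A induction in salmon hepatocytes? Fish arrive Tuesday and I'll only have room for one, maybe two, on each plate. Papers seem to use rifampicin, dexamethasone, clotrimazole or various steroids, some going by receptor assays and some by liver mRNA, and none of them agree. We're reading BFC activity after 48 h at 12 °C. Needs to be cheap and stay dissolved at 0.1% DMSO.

I'd buy rifampicin and try 10 and 25 µM, though no inducer is dependable in salmon and you may see twofold or less. It's cheap, dissolves at 0.1% DMSO and is unlikely to mask your readout. Protect it from light.

- Dexamethasone at 10 µM would be my second, as it's also cheap and soluble.
- Skip clotrimazole, because it strongly inhibits CYP3A and can lower BFC activity even when mRNA rises.
- Receptor assays can overrate steroids for zebrafish hepatocytes, possibly because the cells metabolise them. Phenobarbital can induce better there, so its water-soluble sodium salt (1 to 3 mM, controlled drug) is a fallback. Salmon may differ, so check induction and viability.

Try rifampicin and dexamethasone on the first preparation, wash before adding BFC, and keep a spare plate to 96 hours, since induction is slow at 12 °C. Save cells for CYP3A qPCR in case activity stays flat. If neither induces, ketoconazole added during the assay supports the signal being CYP3A, though it also inhibits fish CYP1A, which can metabolise BFC.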